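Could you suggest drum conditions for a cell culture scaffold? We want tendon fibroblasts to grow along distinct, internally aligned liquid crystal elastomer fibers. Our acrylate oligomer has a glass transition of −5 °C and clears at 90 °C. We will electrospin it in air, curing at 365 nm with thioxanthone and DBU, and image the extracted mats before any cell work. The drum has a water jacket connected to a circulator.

Set the circulator so that the drum surface reads about 50 °C. Running it cold sounds protective, but your oligomer remains fluid until it gels, and slow curing gives the ridges your cells need time to flatten. Warmth can preserve both shape and molecular order, apparently because crosslinking gains more speed than relaxation does.

Support for this is thin, so make a companion scaffold without heat. After a dichloromethane wash, look for separate strands in the electron microscope and strong birefringence between crossed polarizers. If either is poor, investigate slow curing first.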